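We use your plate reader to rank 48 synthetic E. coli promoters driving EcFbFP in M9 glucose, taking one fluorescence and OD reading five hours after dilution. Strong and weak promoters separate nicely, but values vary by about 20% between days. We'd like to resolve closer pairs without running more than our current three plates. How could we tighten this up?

I'd replace the single reading with a time course and normalize to a reference promoter on every plate. Small differences in lag leave cultures at different growth stages at five hours, which probably explains much of your 20%.

1. Standardize the inoculum. Use one batch of M9, and dilute exponential precultures into prewarmed medium at about OD600 0.01.
2. Run all 48 promoters on each plate, on three separate days. The inner 60 wells also fit six reference wells, three promoterless controls and three blanks. Shuffle positions each day and fill the perimeter with water.
3. Read every 10 minutes at 37 °C with shaking, using 150 µL per well, about 450 nm excitation and 495 nm emission. Fix the gain and keep flash counts modest, since EcFbFP bleaches.
4. Subtract blanks and fit fluorescence against OD over the same exponential OD window. Subtract the promoterless slope, multiply by growth rate, and divide by the corresponding reference value.
5. Check that fluorescence per OD is flat in that window. With strongly expressed EcFbFP in M9 it can fall despite steady transcription, partly through degradation, which could skew your ranking. If it falls, compare a few strong promoters using GFP, and switch to GFP or iLOV if the trends disagree.

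First, try dividing your existing values by each plate's median. If the scatter collapses, it is mostly a shared day effect, and normalization alone may be enough.

With three replicates, reaching 10% variation lets you resolve differences of roughly 30 to 35%. For closer pairs, give them extra wells in place of clearly ranked promoters. If only the weakest stay noisy, switch to the brighter sfGFP.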